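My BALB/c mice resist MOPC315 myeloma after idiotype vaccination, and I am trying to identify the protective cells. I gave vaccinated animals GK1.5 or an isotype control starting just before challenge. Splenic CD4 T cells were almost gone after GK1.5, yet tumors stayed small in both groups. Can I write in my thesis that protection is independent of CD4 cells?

First stain your challenge cells with GK1.5, using viability dye, Fc block, an isotype and splenocytes as a positive control. Repeat on tumor from untreated mice, excluding host lymphocytes. MOPC315 reportedly expresses CD4, although the evidence is thin, so the antibody could suppress the myeloma itself and conceal lost protection.

If the cells stain, repeat depletion with a CD4 knockout tumor, after confirming that it grows normally, remains controlled by vaccination and is no longer directly affected by GK1.5. Until direct action is excluded, write that the role of CD4 cells is undetermined.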